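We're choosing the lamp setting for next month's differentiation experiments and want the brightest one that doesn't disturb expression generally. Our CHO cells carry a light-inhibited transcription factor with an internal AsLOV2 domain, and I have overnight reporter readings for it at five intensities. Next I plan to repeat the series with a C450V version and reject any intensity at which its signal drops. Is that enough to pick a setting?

That rule could reject harmless settings. Even dim overnight light can switch C450V roughly twentyfold, so a drop needn't mean damage. I532E/A536E has the same weakness. Use Q513L (full-length phototropin numbering), which is likelier to stay dark-like. Because labs report mixed results, check that its unlit output resembles the parent's, and run the factor without AsLOV2 alongside it. At each intensity, compute (dark − background)/(light − background), with plain cells as background. Take the brightest setting where both stay near one. If only Q513L drops, suspect residual switching.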